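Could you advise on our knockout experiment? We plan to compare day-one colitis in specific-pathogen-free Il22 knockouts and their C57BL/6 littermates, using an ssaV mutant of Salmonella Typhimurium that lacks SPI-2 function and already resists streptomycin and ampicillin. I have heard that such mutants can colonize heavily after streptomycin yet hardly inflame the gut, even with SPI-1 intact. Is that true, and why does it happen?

Yes. Both drugs allow heavy colonization, but day-one fecal lipocalin-2 is roughly 100-fold higher after ampicillin. That difference requires the microbiota and vanishes in germ-free animals. The identity of the surviving commensals likely counts for more than their number, and stronger early SPI-1 expression after ampicillin is a likely contributor, prompted by a signal that remains unidentified.

Since your mutant is resistant, gavage knockouts and littermates alike with 20 mg ampicillin, infect 24 hours later, and measure lipocalin-2 alongside CFU the next day.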